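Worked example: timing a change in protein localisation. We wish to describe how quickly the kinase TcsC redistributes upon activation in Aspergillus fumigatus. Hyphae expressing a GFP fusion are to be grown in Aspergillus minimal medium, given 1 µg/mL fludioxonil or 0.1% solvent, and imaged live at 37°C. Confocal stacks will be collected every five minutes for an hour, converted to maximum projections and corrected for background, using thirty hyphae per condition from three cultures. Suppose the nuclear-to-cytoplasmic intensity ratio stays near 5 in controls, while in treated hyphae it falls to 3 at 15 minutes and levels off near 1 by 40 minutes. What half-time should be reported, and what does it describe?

The nuclear-to-cytoplasmic ratio compares the fusion's brightness in two compartments, so uniform bleaching largely cancels. Its half-time is the time taken to cover half the distance from the starting value to the plateau. Here the midpoint is (5 + 1)/2 = 3, which is reached at 15 minutes.

Could damaged nuclei simply be spilling their contents? That would require widespread envelope failure within minutes. Fludioxonil acts through TcsC and the HOG pathway, and the severe swelling and lysis that follow generally take much longer. Rupture is therefore an unlikely explanation for a shift already half complete at 15 minutes, and the steady controls exclude solvent or imaging alone.

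We report a half-time of about 15 minutes, with sampling at five-minute intervals. It describes the loss of nuclear enrichment of GFP-tagged TcsC after adding 1 µg/mL fludioxonil at 37°C. This includes drug entry, signalling and net redistribution, so it is an overall response time rather than an export rate constant. By about 40 minutes, nucleus and cytoplasm are similarly bright.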